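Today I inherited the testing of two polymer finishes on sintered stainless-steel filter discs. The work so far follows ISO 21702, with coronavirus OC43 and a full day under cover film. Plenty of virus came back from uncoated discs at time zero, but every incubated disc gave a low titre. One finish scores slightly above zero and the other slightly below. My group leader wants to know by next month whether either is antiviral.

Repeat the test with a time-matched plastic control before judging either finish. That will be my advice, because a day of wet contact with bare stainless filter can lower recoverable OC43 by some four to five log beyond natural decay. Our scores show only improvement over the metal, which may already be doing a great deal.

First, I will inoculate at least three empty sterile plastic dishes alongside the discs, matching inoculum, film, incubation and recovery. I will again recover uncoated discs immediately as a baseline.

Next, I need mean log₁₀ titres per cm² for the baseline (U₀) and for incubated plastic (P), uncoated discs (U) and each finish (C). I will report U₀ − P as background decay, P − U as substrate activity, P − C as the coated article's activity and U − C as the standard reduction.

Before interpreting those, I will check the absolute titres against the detection limit and the standard's minimum recovery for incubated controls. If U is near P and comfortably measurable, the ordinary score will do. If U is far below P, I suspect the steel. If both have collapsed, I need a shorter exposure.

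Should the steel prove active, I will put 75 µL of virus on 2.5 cm coated and bare squares and on plastic. They will sit uncovered in the safety cabinet until dry, about three hours, before recovery and titration. Steel can be inactive under these conditions, but I must see U stay near P before crediting U − C to a finish.

My report will label P − C as a departure from the standard and note that exposed metal may contribute to it. A finished disc could be active yet worse than a bare one, and missing virus may be retained as well as inactivated. The evidence for this steel effect is narrow, so any other virus, substrate or exposure gets its own check.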